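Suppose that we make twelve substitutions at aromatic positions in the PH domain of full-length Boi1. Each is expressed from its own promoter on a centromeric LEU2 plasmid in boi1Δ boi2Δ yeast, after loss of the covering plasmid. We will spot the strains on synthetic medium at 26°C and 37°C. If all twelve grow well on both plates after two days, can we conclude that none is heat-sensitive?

That conclusion would use two endpoints to describe everything between them. It holds only if the defect deepens steadily as the stress increases. Living cells react to stress, however, and a reaction that sets in near the top of the range can conceal a failure lower down.

Here the stress is heat, and the suspected reaction is a rise in the membrane lipid PI(4,5)P2, which may help a weakened PH domain to function. Partial rescue by extra Mss4, the kinase that makes this lipid, supports the idea without proving it. The error would be a false negative, with useful conditional alleles recorded as harmless substitutions.

Several full-length boi1 mutants do grow at 26°C, fail at 35°C and grow again at 37°C. The supposed result therefore establishes growth only at the two temperatures tested. Repeat it with serial dilutions beside the parent at 26°C, 33°C, 35°C and 37°C, measuring each shelf and scoring after two days. Keep the centromeric plasmids, since this route yields BOI1 alleles where integration has failed. Count any substitution that fails at 35°C as heat-sensitive, however well it grows at 37°C.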